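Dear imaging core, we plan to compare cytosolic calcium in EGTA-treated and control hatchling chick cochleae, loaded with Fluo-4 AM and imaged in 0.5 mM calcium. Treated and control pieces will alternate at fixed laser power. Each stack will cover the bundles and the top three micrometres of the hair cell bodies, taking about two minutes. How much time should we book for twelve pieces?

Alternating your samples answers the usual concern about drift during a session. Your booking depends more on whether the volume sampled mixes responsive and unresponsive material, since the latter waters down any difference. A kinase that remodels only a tiny share of some protein complex seems to do nothing when all copies are assayed together.

The top of a hair cell contains just such a passive share. Its bright puncta, probably dye held in organelles, outlast tip-link breakage even with brief room-temperature loading. Your shallow stacks might show no somatic change, and would omit the region that could correct that impression.

Please book for stacks through the entire cell, so that you can measure its lower half, where EGTA roughly halves fluorescence. Multiply your two minutes by the increase in depth, then by twelve, and add mounting time. Allow time also to set an unsaturated soma exposure. We'll reslice lengthwise and place boxes between mid-soma and the basal pole, below the puncta.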